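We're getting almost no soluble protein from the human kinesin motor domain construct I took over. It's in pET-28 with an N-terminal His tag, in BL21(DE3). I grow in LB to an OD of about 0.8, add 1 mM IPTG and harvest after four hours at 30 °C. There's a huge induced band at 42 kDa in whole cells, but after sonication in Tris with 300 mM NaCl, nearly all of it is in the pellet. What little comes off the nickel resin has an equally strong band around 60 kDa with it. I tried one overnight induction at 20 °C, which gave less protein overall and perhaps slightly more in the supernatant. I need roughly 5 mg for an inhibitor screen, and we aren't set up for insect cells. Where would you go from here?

I'd keep E. coli, but change the lysis buffer and induce more gently. Kinesin motor domains are unstable without bound MgADP, and your buffer as described has neither magnesium nor nucleotide. The 60 kDa band is probably GroEL, which suggests folding in the cell is limiting too.

Grow in TB to an OD of 0.6 to 0.8, cool to 16 to 18 °C before adding 0.1 mM IPTG, and leave overnight. Lyse in 50 mM HEPES pH 7.5, 250 mM NaCl, 2 mM MgCl2, 0.5 mM ATP, 10% glycerol, 20 mM imidazole and 0.5 mM TCEP, sonicating in short bursts on ice. Keep magnesium and 0.1 mM ATP or ADP throughout, and avoid EDTA.

Try this first on 50 mL cultures, splitting each pellet between the old and new buffers and comparing small nickel eluates. If the buffer rescues it, scale up. Lower total expression is fine, since 1 mg per litre gets you there with six to eight litres.

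To remove GroEL, wash the loaded resin with 20 column volumes containing 5 mM ATP, 10 mM MgCl2 and 50 mM KCl, then finish with gel filtration, where GroEL elutes far ahead of the motor.

Meanwhile, sequence the plasmid you inherited and compare its boundaries with a crystallized construct of your kinesin. Ends that cut into the core or partway through the neck coil can ruin solubility. If both buffers fail, I'd reclone to published boundaries with a C-terminal His tag, as used for Eg5 residues 1 to 368, alongside a cleavable His-SUMO or MBP fusion. GroEL/ES coexpression would come next, and I wouldn't spend time on refolding.

Before screening, confirm microtubule-stimulated ATPase activity and test a known inhibitor if one exists. Recheck the amount you need as well, because that assay typically uses only tens of nanomolar motor, so 1 mg may cover thousands of wells.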